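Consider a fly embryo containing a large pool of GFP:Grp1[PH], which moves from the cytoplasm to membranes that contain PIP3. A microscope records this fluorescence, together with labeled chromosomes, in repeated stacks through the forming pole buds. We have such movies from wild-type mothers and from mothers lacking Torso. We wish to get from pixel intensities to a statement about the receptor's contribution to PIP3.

The customary estimate, pole brightness divided by trunk brightness, assumes that enrichment tracks Torso-dependent PIP3. Yet this sensor's polar signal can persist and widen without Torso.

As a rough model, write membrane intensity as M = gC(1 + aP + N). Here C is cytoplasmic intensity, g describes geometry, P is PIP3, a is a constant and N represents other binding. N might rise when P falls, though this remains untested.

Dividing gives M/C = g(1 + aP + N), which removes local sensor abundance. Therefore, segment each bud, divide its mean raw rim intensity by its mean nonnuclear cytoplasmic intensity, and average buds per embryo. Because g survives, run a membrane marker as a control. Because N survives, the readout is only relative.

Finally, P varies with time, and normal buds already degrade Torso, so the gap is small. It can be visible at cycle 10 metaphase yet undetectable minutes before. Align movies there, plot the preceding 300 seconds, and prespecify a Mann–Whitney test at metaphase. Support for this timing is limited, so verify it in independent embryos.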